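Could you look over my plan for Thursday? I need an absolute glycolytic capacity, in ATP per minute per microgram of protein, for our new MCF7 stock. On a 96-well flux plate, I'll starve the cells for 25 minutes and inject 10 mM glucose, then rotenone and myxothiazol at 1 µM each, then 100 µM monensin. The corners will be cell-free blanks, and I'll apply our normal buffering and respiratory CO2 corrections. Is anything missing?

Add wells whose only fuel is 2 mM glutamine, and treat them identically. After those drugs, MCF7 cells without sugar can register roughly a sixth of the glucose capacity. Your corrections leave that floor in place, and the calculation calls it glycolysis. Read these wells after monensin, since they sit near zero before the drugs.

If they match the blanks, with cells attached and glucose wells responding, calculate normally.

If they are clearly higher, convert their signal to your ATP units and report it. Give glucose capacity both as measured and minus this floor, and carry both versions into total capacity and flexibility if you quote those. The subtraction shows how much you might be overstating. It hasn't been validated as a correction, because nobody knows whether glucose wells carry the same signal.

Since you need an absolute figure, also arrange to measure lactate release and proton production over the same post-drug interval with both fuels. Keep the capacity where you find about one lactate per proton. Where acid clearly outruns lactate, remove the excess from those wells' capacity.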